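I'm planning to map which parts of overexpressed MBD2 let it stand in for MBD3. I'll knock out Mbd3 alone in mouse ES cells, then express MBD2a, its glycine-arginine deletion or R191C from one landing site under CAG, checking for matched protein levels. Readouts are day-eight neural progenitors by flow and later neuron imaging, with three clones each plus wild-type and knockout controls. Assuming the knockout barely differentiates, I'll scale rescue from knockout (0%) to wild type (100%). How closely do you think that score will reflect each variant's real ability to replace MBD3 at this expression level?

MBD2 and MBD3 occupy the same position in NuRD, and a given complex carries one or the other. Removing MBD3 leaves that position open, and your variants are being asked to fill it and make a complex that supports differentiation. With one landing site and matched protein levels, differences between them should come from the proteins themselves.

Now, you're knocking out only Mbd3, so the cells still make their own MBD2. Could that distort the scores? To supplement a variant appreciably, it would need to provide a fair amount of MBD3-like activity. But the knockout has that same MBD2 and barely differentiates, and whatever it contributes is already in your zero. Could it compete instead? It would have to occupy much of the available NuRD, yet it's the minor partner in ES cells, the major one is gone, and your CAG-driven protein should be in excess. And if an inactive variant displaced it, there's almost no residual differentiation to lose.

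So I'd expect the score to reflect each variant's ability to replace MBD3 at this expression level closely, within clone and run variation. I'd go ahead with the single knockout and compare each mutant with full-length MBD2a. A lower score for the deletion would implicate the glycine-arginine region, a lower score for R191C would implicate methyl-CpG binding, and an unchanged score would mean that feature is largely dispensable for this rescue.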